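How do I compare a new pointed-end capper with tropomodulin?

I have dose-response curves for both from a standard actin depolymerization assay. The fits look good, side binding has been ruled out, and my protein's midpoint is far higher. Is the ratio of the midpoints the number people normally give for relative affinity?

That ratio compares how well they stabilize shrinking filaments. It doesn't establish affinity or predict how well they stop growth. A capper that looks sixtyfold worse in your assay can equal tropomodulin in elongation, because its two midpoints may lie about two orders of magnitude apart.

To find out, mix each protein with seeds containing 0.8 µM F-actin and 8 nM capping protein, incubate, and start growth with 2 µM monomers (8% pyrene-labeled) in polymerization buffer. **Take the titration down to low nanomolar concentrations.** Doses around your current midpoint could all give the same saturated response.

Plot initial slope relative to the untreated control against concentration c. Fitting r = 1 − A·c/(K + c) gives the maximal inhibition A and an apparent dissociation constant K. Present that beside your depolymerization IC50 for each protein, after checking for nucleation, monomer binding, and altered barbed-end growth.

Yours could be weak both ways, since the split has narrow support from one family in vitro. Its mechanism is unsettled, and a claim about true affinity needs a binding assay.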